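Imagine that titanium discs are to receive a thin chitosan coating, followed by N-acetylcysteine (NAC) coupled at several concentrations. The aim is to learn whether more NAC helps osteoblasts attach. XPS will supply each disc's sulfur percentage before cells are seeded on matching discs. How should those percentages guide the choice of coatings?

Ranking by sulfur alone could credit NAC for a cell response caused by missing chitosan.

XPS samples roughly the outer 10 nm, and it counts sulfur wherever that sulfur sits. Therefore, total sulfur = sulfur in the coating + sulfur on the substrate + reagent residue. A larger total implies more grafting only if the last two terms stay small.

For ultrathin chitosan on gold, they do not. Concentrated NAC thins the film, more gold shows, and about half the increased sulfur is metal-bound, which points to partial coating loss. Intermediate concentrations thin it without a sulfur jump. It follows that integrity needs its own measurement.

Titanium may behave differently, so gold's default of 4 mg/mL at pH 6.5 is just a first condition to test. Across the series, record the complete bath's pH and calculate treated thickness minus buffer-only thickness. Include a disc given only coupling reagents, since thickness they add could offset loss.

Reject conditions with a negative difference or a clearly stronger titanium signal. Seed cells on the rest, ordered by free thiol at 164–165 eV.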